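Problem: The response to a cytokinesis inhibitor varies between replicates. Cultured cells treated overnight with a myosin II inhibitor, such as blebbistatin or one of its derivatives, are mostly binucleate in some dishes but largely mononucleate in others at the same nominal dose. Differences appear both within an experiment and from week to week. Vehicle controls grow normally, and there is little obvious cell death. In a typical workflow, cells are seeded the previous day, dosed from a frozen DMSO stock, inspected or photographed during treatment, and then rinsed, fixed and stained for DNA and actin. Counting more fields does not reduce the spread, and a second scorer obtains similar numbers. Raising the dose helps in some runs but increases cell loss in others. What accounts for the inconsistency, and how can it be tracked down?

The likeliest cause is variation in the active dose, especially with plain blebbistatin, which dissolves poorly and is destroyed by blue light. Check these in order.

1. The drug may precipitate. Look for crystals, and replace direct dosing with one well-mixed batch of warm medium made from a fresh aliquot.
2. Inspection may inactivate it. Wavelengths below about 500 nm also generate toxic products, so use red-filtered light or switch to para-aminoblebbistatin, which is more soluble and photostable.
3. Too few cells may divide. Only cells that attempt cytokinesis become binucleate, so seed by count, dose at 30 to 40% confluence and treat for about one doubling time.
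4. Rinsing may remove affected cells or let late furrows finish. Add concentrated formaldehyde directly to the medium to 4%, and use coated dishes if attachment is weak.

To separate these, dose replicate dishes from one mix, keeping half wrapped in foil and inspecting the rest as usual. Fix half of each group directly and rinse the others first. A benefit from foil implicates light, and a benefit from direct fixation implicates rinsing. Uniform success points to the earlier mixing or stock.

If all respond poorly, film a dish under red light. Few mitoses indicate a growth problem, while successful divisions call for new drug and a fresh dose series.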